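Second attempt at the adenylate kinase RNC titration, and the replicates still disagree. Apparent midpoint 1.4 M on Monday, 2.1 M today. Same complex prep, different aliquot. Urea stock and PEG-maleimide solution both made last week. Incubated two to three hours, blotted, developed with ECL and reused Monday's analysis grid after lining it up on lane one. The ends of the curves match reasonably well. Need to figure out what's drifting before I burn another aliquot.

My best bet is the PEG-maleimide. It hydrolyses in water, and weaker reagent needs more urea to give the same labelling, which matches your upward shift. The ends can still agree because they are either protected or fully labelled. The variable incubation adds to this: labelling is irreversible, so longer reactions pull the apparent midpoint down.

Check the analysis first, though, since that costs nothing. A grid aligned on lane one can drift off later bands. On low-pH Bis-Tris gels, peptidyl-tRNA can also run faster after incubation at intermediate urea, so fixed boxes may miss signal just where the midpoint is decided. Look for a dip in the middle lanes. Redraw the boxes lane by lane on each blot with local backgrounds, use unsaturated exposures, and calculate PEGylated over total within each lane. If the midpoints converge, you have your answer.

Otherwise, compare old and fresh PEG-maleimide on a spare cysteine-containing protein, unfolded and free of reductant, using a short reaction and a Coomassie gel. Less shift with the old solution confirms it. Replace the urea too, since it accumulates cyanate, which can modify thiols and amines, and check its concentration by refractive index.

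For the next run, dissolve the PEG-maleimide just before use, warming the bottle before opening. Equilibrate in urea for a fixed time and temperature, then give every tube the same labelling pulse, say 1 mM for five minutes, and quench with 20 mM DTT. Try duplicates at 0, 1.75 M and your top concentration first. If they still scatter, switch to fluorescent detection before blaming the aliquots.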